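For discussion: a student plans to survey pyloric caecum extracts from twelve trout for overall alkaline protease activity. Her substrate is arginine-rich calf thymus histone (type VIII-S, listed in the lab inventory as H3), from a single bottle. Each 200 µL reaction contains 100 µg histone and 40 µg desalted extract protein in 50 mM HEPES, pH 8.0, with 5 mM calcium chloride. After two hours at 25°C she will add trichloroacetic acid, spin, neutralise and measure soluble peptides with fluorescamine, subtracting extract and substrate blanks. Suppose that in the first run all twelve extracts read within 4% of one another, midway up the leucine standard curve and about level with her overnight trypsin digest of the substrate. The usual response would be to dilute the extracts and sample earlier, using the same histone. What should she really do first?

Twelve fish agreeing within 4% suggests that something in the assay is setting the reading. We are midway up the leucine curve, so a saturated detector or exhausted fluorescamine is unlikely. Histone fragments already soluble in acid could give a constant signal, but the substrate blank removes those. Free amines from the tissue are covered by desalting and the extract blank, and self-digestion would hardly bring twelve extracts to the level of a separate trypsin digest.

That leaves substrate depletion. We have 40 µg of protein from a protease-rich tissue acting on only 100 µg of histone for two hours, and it gets as far as an overnight digest. Both fast and slow extracts could easily have finished.

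Before accepting that, we should notice that the reference contains only trypsin, whereas the extracts should also contain chymotrypsin, elastase and exopeptidases. Could the match mean that this arginine-rich substrate only detects trypsin? That would be a serious worry with protamine, which is mostly arginine. But H3 is only about 13% arginine, with plenty of leucine and alanine and several aromatic residues for the other enzymes. The bottle may contain other core histones despite its inventory label, but they offer such sites too, and every fish gets the same mixture. Nor does equal fluorescence establish identical cleavage, since different peptides and free amino acids give different yields. Any protein substrate weights the enzymes somewhat, and this endpoint gives us no good reason to replace hers.

So I'm fairly confident that the usual response is right. She should keep the same histone and first run a pooled extract through a wide dilution series, say tenfold to a thousandfold, sampling from zero to thirty minutes. We can then assay all twelve at a dilution and time where the signal is proportional to both time and extract added.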